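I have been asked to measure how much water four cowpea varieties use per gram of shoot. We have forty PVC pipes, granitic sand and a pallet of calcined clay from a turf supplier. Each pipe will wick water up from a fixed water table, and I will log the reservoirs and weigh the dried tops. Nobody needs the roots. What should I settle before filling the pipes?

I need an open-bottomed polyethylene sleeve in every pipe, borders included. Skipping sleeves seems harmless without a root harvest, but soybean can grow stunted and shallow-rooted in bare pipes like these. That evidence comes from one system, the cause is unknown, and cowpea may differ. I would omit sleeves only after comparing shoot mass and rooting depth in replicated lined and bare pipes.

I will also raise some cowpeas to maturity in this exact clay first, because a product can wick well yet leave plants necrotic or kill them early.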